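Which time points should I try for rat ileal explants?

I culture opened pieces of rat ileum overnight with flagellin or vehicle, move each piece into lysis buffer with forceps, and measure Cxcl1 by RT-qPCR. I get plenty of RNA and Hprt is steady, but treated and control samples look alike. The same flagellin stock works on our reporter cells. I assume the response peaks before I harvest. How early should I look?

Best answer: Flat data like yours can arise when villi break off overnight, carrying their epithelium and immune cells into the medium. Your forceps recover the remaining wall, which supplies ample RNA and Hprt even if all the responding cells stay in the well.

Before changing the timing, repeat the experiment with two RNA samples per well. Give each rat treated and vehicle pieces matched for the presence of a Peyer's patch, because villi from patch-bearing pieces can respond more strongly.

Chill the plate, remove the tissue, and rinse both tissue and well with cold PBS. Combine the rinses with all the medium using a wide-bore tip. Try spinning at 500 × g for five minutes at 4 °C, then lyse the pellet at once. Homogenize the wall in another tube, since mixing them would dilute the signal. Compare treated pellets with vehicle pellets, and walls with walls.

This advice rests on limited mouse evidence, so check under a microscope that your rat pellets contain villi. If both fractions stay flat, go ahead with earlier harvests.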